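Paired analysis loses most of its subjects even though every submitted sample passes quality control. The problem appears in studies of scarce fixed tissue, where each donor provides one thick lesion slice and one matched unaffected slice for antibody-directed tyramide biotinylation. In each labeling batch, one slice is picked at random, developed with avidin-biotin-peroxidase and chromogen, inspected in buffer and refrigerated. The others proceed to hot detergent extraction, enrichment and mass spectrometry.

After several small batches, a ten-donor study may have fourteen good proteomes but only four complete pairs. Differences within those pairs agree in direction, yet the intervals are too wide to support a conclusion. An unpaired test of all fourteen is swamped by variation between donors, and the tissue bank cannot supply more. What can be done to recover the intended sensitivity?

Process the six refrigerated slices, because they are the missing partners. Fourteen proteomes with four complete pairs means six donors each lost one slice to the staining check, so recovery could restore all ten pairs.

Tissue developed with avidin-biotin-peroxidase and Deep Space Black gives protein abundances similar to unstained tissue, probably because hot SDS strips avidin from the covalently attached biotin. Recovery is less certain with other chromogens, single slices or long storage, so test before committing everything.

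- Photograph the slices, check for contamination, and extract a small piece by the original method, provided it is as harsh as sonication in 4% SDS, 1% deoxycholate and 50 mM TEAB followed by an hour at 99°C. Mincing helps with thick tissue.
- Confirm protein yield and streptavidin capture, then process the remainder alongside any retained lysate from the partners.
- Check raw signal totals and a PCA for a consistent shift in stained slices. Fit donor and condition, adding staining status if they shift, and compare the effects with those from the four original pairs. Staining is easiest to separate if the rescued slices include both lesion and unaffected tissue. Without rerun partners, that term also absorbs the later processing batch.

If rescue fails, analyze all fourteen with a mixed model using donor as a random effect, although the gain will be modest with so much donor variation. Testing a few prespecified proteins or pathways also reduces the multiple-testing penalty.

In future, keep pairs in the same batch, image the check slices wet and send them on to extraction, staining lesion and unaffected tissue equally. If your chromogen does affect recovery, stain only a trimmed edge.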